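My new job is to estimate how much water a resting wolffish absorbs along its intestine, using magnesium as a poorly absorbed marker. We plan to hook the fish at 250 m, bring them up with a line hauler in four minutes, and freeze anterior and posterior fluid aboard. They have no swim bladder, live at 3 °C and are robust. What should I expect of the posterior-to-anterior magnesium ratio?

The ratio assumes that my upstream sample is as it was before we interfered. But the whole animal gets dragged through water first. If collection adds outside fluid at the inlet of a system, dilution upstream looks just like concentration downstream.

The inlet here is the anterior intestine. Seawater carries only about 53 mM magnesium, well below what marine fish usually have in their gut fluid. In angled fish without a swim bladder, even eight minutes of ascent apparently pushes in enough to lower anterior magnesium while lifting sodium, chloride and osmolality. I don't know that wolffish do the same, but our hauling speed is similar. I suspect the denominator will be too small, the ratio too large, and water absorption overstated.

To find out, I'll keep only a minority for deck dissection, as a capture-affected comparison. The rest go straight into aerated seawater at 3 °C. I'll sample those at roughly ten, twenty and forty days to see whether the values settle, leaving them unfed and alone for four days each time. I also need blood, sodium and osmolality from both groups. If seawater is getting in, deck fish should have sodium-rich anterior fluid well above plasma osmolality, and held fish should lose that excess. The ratio I report as resting will be the one from recovered fish.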